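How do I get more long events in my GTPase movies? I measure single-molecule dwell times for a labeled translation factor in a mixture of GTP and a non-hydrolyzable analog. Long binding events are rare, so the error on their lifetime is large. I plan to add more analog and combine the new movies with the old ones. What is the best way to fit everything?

Best answer: Keep the mixtures separate, because extra analog may lengthen those events as well. EF-G appears to escape stalls by exchanging analog for GTP while still bound, so more competing analog can stretch its dwells severalfold. The evidence is indirect, so check your own factor.

Collect at least three analog:GTP ratios and a GTP-only control, holding total nucleotide fixed. Fit each with its own double exponential and correct for bleaching. If only the slow fraction grows, one lifetime is defensible. If the slow lifetime grows too, that supports exchange, and you should report it ratio by ratio.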